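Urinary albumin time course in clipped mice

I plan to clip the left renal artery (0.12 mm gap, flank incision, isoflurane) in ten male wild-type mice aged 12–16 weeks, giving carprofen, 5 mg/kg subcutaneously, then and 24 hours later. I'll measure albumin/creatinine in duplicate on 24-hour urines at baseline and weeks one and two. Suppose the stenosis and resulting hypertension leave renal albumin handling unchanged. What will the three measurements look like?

Albumin reaches urine by escaping the glomerulus and then tubular reuptake, and you are supposing that clipping changes neither. Anaesthesia, kidney handling or carprofen could disturb them independently, but the injury would have to persist for a week. Isoflurane and two standard carprofen doses will have cleared days earlier, and mild surgical proteinuria usually resolves within days. An accidental infarct could produce an outlier, but probably not a group shift.

Once voided, albumin can stick to the collector, dry on the funnel or degrade. These losses should be similar across identical collections. Extra urine flow after clipping might improve recovery slightly, while dilution and evaporation largely cancel in the ratio. Use a mouse albumin immunoassay, since total protein in males is dominated by major urinary proteins.

Creatinine comes from muscle and leaves by filtration and secretion. Reduced filtration on the clipped side raises plasma creatinine until daily excretion again matches production, which should happen well before week one. Doubling the ratio would require halving excretion, far beyond the effect of modest postoperative weight loss.

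Expect three similar, low values, roughly tens of micrograms of albumin per milligram of creatinine depending on strain and assay. Weeks one and two should scatter around baseline without a sustained rise.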